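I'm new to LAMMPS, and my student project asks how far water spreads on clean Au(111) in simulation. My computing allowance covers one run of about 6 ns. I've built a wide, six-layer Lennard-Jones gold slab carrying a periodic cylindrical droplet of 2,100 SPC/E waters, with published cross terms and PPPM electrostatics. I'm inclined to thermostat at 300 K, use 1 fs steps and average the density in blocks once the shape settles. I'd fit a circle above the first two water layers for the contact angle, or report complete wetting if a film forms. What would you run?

Your setup suits the question, and complete wetting is a likely outcome, since clean gold attracts water strongly. How strongly it does so here depends on your cross terms. Lennard-Jones gold has no image-charge response, but that limits what the model represents without spoiling a project about spreading in simulation.

The periodic cylinder saves atoms and largely removes the line-tension effect that distorts small spherical drops. Periodicity also lets spreading water meet its own image, but on a wide slab that would require extensive spreading, which your film outcome already covers. PPPM couples the slab to its vertical images too, although I would expect little effect on the shape with ordinary vacuum spacing and slab settings. Six gold layers should be about enough for a typical cutoff, and 1 fs is safe for SPC/E held rigid with SHAKE, as the model requires.

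The dense water layers next to the gold would distort a circle fit, but you already exclude them. Sideways drift could blur the density, though averaging in blocks limits that and makes it visible. Slow spreading is the less certain issue, because a drop that is still flattening can pass for one with a finite angle. Six nanoseconds is probably enough at this size, and your blocks will show whether it has settled. The thermostat matters here because a strongly damped Langevin scheme also drags on the flowing water, whereas the usual Nosé–Hoover choice adds very little resistance.

I would run what you have built for the full 6 ns at 300 K, using the standard fix nvt as the thermostat. Fit the circle over the settled blocks if a cap remains, and report complete wetting if it becomes a film. If it is still flattening at the end, the last angle is an upper bound.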